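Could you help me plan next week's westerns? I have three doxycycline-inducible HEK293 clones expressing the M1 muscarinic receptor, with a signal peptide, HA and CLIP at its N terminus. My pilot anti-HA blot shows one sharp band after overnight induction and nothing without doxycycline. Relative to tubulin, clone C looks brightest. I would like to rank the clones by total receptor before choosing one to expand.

Keep all three for now, and rank them with an anti-SNAP antiserum that recognizes CLIP. On constructs like yours, anti-HA can detect immature receptor while overlooking the more abundant mature, N-glycosylated form, even on a denaturing gel. Clone C might just accumulate the most unprocessed protein. Doxycycline dependence cannot settle this, because both forms are inducible.

First, plate each clone with and without doxycycline, alongside parental cells. Give an extra induced dish of each clone about 6 µM tunicamycin for the entire induction.

At harvest, use 1% Triton X-100, 0.5% deoxycholate and protease inhibitors in your lysis buffer. Clear the extracts and warm them to 60–65 °C in reducing sample buffer. Do not boil them. Load duplicate 4–12% Bis-Tris gels, one for anti-SNAP/CLIP and one for your anti-HA.

Read the anti-SNAP/CLIP membrane first, disregarding bands shared with parental cells. The slow band that gives way to a faster one under tunicamycin is mature receptor, and the faster position marks the immature form. If your cells also carry a SNAP fusion, run each construct alone to exclude overlap.

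Subtract background, then rank the dishes induced without tunicamycin by (mature + immature) / tubulin. Also work out mature / (mature + immature), which will expose a clone that processes receptor poorly.

Before expanding the winner, check the order by near-saturating radioligand binding to membranes for binding-competent receptor, or by cell-impermeant CLIP labeling for surface receptor.

Your anti-HA may prove fine, since this warning rests on narrow, qualitative evidence. Keep using it only if the duplicate membranes show matching patterns. If they differ, set the pilot aside. No correction factor exists, and glycosidase treatment may not help, because the glycans themselves have not been shown to block binding.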